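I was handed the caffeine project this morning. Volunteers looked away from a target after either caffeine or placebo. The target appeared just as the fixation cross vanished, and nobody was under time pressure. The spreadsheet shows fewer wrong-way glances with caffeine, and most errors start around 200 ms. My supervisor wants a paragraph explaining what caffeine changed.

I can't tell from totals, which blend capture, lapses and response speed. Errors at 160–250 ms can be reflex-like in unhurried people, though latency alone proves nothing. I'll plot accuracy against cue-to-saccade time and count lapses only on each condition's plateau. To compare early capture and recovery, I need new sessions where the cross vanishing means go, the target follows unpredictably, a deadline applies and quick guesses are kept. That should expose a dip near 100 ms, but reports conflict, so I must check where ours falls.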